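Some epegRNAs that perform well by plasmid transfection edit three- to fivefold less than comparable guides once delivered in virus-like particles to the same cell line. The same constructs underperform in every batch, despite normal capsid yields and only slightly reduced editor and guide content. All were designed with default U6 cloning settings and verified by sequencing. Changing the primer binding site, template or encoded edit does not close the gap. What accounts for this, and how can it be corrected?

The likeliest cause is an extra 5′ G, which default U6 designs add when the spacer doesn't begin with one. That gives a 21-nucleotide spacer, whose overhang probably weakens loading into Cas9 and may slow target opening and nicking. Sustained plasmid expression can mask a less active complex, whereas the brief, limited dose from VLPs exposes it. This also fits the slightly reduced packaging and the failure of 3′ redesigns.

Check whether the poor guides carry the added G and the good ones start with a native G. If so, try these, making sure the vector or cloning overhang doesn't add the G back:

1. Use the native 20-nucleotide spacer. U6 prefers G or A, but even a spacer beginning with T can work well.
2. Ideally, also build a version with the first spacer base replaced by G, keeping the length at 20 nucleotides. A mismatch that far from the PAM is usually tolerated.
3. If neither helps, choose a nearby spacer with a native G, or generate an exact 5′ end with a tRNA or hammerhead ribozyme, which takes more optimisation.

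The benefit and best design vary with sequence. Rebuild two affected guides and compare them with the originals at matched capsid input across several subsaturating doses, since saturation hides the difference.

If the added G doesn't track with performance, look for runs of four or more Ts, which can terminate U6 transcription, or spacer pairing with the scaffold or packaging aptamer. Switching spacers is then the simplest fix.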